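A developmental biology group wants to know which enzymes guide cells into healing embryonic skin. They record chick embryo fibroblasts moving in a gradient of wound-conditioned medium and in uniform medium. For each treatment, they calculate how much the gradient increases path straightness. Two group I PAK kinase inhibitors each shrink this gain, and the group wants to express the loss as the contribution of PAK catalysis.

Both drugs leave PAK present, where it may scaffold excess PI3K signalling. As a rough model, either drug's loss is therefore C + S, where C reflects missing catalysis and S reflects that excess. Blocking PI3K should remove S, giving C ≈ gain(PI3K inhibitor) − gain(PI3K inhibitor plus PAK inhibitor).

Measure those gains, starting with 10 µM LY294002. The estimate requires that both targets stay suppressed and that a gain survives LY294002 alone. Support for this model is uneven across labs, so first assess phospho-AKT, cortactin rings and spreading in the chick cells.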